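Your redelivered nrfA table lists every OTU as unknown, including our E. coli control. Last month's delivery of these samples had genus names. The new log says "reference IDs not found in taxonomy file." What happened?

Most likely we ran the redelivery with a reference FASTA and taxonomy file that don't match, either because they are different versions or because the IDs were reformatted. The classifier then can't attach names to its matches. With the E. coli control failing too, this points to our annotation step, and your samples shouldn't need resequencing. Sorry about that.

We'll compare the IDs in both files, rerun with a matched pair, and confirm that the control comes back as Escherichia (or Escherichia/Shigella) before sending a corrected table. If the new files can't be reconciled, we'll use last month's reference.

Meanwhile, keep using last month's delivery, unless the redelivery was meant to correct it. Don't copy names across by OTU number, because numbering can change between runs. Match on identical representative sequences instead.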